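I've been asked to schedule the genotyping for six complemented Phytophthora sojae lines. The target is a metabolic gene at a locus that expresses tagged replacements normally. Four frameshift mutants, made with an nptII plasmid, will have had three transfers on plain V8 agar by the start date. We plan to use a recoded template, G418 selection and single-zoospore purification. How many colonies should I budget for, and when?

People usually fear that the restored gene will stay silent, but this locus's record makes that a poor reason to inflate the budget.

My arithmetic does depend on an earlier function having vanished, when it may only have declined. Leftover activity can be enough to pass a test meant for the full thing. TAPBPR's TN6 mutant comes to mind: this chaperone can't bind folded MHC-I, yet in excess it rescues surface display, probably by acting on new molecules, and so fails as a negative control.

My negative is the recipient, and three transfers don't guarantee that its nptII is off. If it is partly expressed, many colonies will be untransformed. I'd get too few lines and probably blame the template.

So the date must follow from qualifying a recipient. G418 works a second time once transcript and resistance are both completely gone, and I needn't wait for the DNA to disappear. I'll keep all four off drug, reject any that grow even weakly at 50 μg/ml, and require a negative nptII RT-PCR with actin and resistant-line controls. Protoplasts without plasmid must regenerate well but give no G418 colonies. Otherwise I subculture and retest.

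With a clean recipient and fresh nptII, I'll provisionally assume that a third of colonies are correct replacements. That means eighteen, so I'll book twenty-four and revise after the first batch.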